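NMR relaxation fits are meant to measure how a peptide binds a protein. They usually make free and bound signals decay equally fast. When the bound signal really decays faster, the fit lowers the bound fraction, and binding looks too weak.

Memory researchers locate the spots that attract remembered dot positions by fitting a preset number of points. Allow too few, and neighbouring regions merge into one misplaced point. In both readings, an untested restriction distorts whatever remains adjustable.

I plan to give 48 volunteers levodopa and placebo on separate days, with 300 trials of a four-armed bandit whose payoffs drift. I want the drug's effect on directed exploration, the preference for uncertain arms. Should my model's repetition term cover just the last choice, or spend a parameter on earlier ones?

Stopping at one trial would be my untested restriction, and exploration my adjustable quantity. People also repeat older choices, and recently visited arms are the least uncertain, so that repetition would register as avoiding uncertainty. If levodopa weakens it, a real fall in exploration could disappear.

I'll take the second way, since a last-choice bonus may not control perseveration. Each arm gets a trace H, starting each session at zero and updated by H ← H + α(chosen − H), where chosen is 1 or 0. I'll estimate drug shifts on its weight and α, alongside exploration and choice consistency. For the exploration bonus, I'll cross-validate Kalman-filter uncertainty against the number of distinct alternatives tried since an arm's last visit, which can fit at least as well.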